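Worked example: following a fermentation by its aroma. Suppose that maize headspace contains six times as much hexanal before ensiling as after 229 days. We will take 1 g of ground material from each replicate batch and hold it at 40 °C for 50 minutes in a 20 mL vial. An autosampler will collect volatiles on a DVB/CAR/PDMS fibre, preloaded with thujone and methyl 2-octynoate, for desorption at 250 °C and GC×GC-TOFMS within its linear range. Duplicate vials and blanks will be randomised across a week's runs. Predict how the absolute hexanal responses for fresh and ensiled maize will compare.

Let's follow the hexanal. It starts in ground tissue, where lipoxygenase can make more and other enzymes can reduce it to hexanol. Some also stays dissolved in water and lipid. Those processes set the headspace level, which our sixfold premise already describes, provided vials don't change while queuing.

Next, only part reaches the fibre, and the rest stays in the vial. With equal time and temperature, we collect similar fractions unless adsorption sites become crowded. Silage brings competing ethanol, acids and esters, although hexanal binds more strongly than the smallest, most abundant of these. Any displacement would mainly lower the silage signal and widen the gap. Erasing it would take sixfold poorer uptake from fresh maize, which is implausible. Depressed preloaded standards in silage would flag crowding, though they wouldn't correct it exactly.

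At 250 °C, hexanal desorbs readily, leaving little behind, and we detect it within the linear range. Could the fibre or detector drift over the week? Roughly tens of percent is plausible, but that is far short of sixfold, and randomisation spreads it across both groups.

We therefore predict a clearly larger absolute response from fresh maize, roughly six times that of silage, and somewhat more if competition is appreciable.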